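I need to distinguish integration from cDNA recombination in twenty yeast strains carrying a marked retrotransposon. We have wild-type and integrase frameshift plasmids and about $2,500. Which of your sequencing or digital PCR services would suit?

I'm an AI and don't offer laboratory services, but I would use your two plasmids for a genetic comparison first, then buy nanopore sequencing of selected isolates from a core or commercial provider. Standard digital PCR counts marker copies without showing how they arrived.

Put both plasmids into all twenty strains and the parent, and patch four independent transformants of each. Induce, select against the donor plasmid, and score the marker. The wild-type element reports integration plus recombination, while the frameshift reports essentially recombination alone. Check that your frameshift still makes cDNA, since Ty1 and Ty3 need integrase for that. Quantify interesting strains as marker-positive colonies per viable plasmid-free cell.

- If only the wild-type element drops relative to the parent, integration is probably impaired.
- If both drop, check Gag and cDNA levels, then nuclear import.
- If the frameshift frequency rises, cDNA recombination is probably elevated.

Subtracting one frequency from the other is only approximate, because blocking integration can divert cDNA into recombination. With Tf1, a frameshift can also understate recombination, which integrase protein promotes even without catalysis, so add a stable active-site mutant if you need that baseline.

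I would budget roughly as follows, subject to quotes:

- Allow $600 for media, transformations and PCR.
- Spend about $1,400 on eight to twelve barcoded genomes, including the parent. Ask for 30-fold coverage, a read N50 above 10 kb and the raw reads.
- Keep $500 for Sanger confirmation and repeats.

Look for reads spanning the marked element and both flanks. Integration gives a new site with a target site duplication (5 bp for Ty1 and Tf1), whereas recombination usually places the marker in an existing element or LTR, sometimes in tandem arrays. Take each isolate from a separate patch to avoid sequencing siblings.

If your twenty strains already carry the individual events you want classified, skip the genetics and pool them on one PromethION flow cell, which may fit your budget at an academic core. Inverse PCR with Sanger sequencing is the cheaper fallback, although repeats can make it ambiguous. Either way, remove the donor plasmid before extracting DNA.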